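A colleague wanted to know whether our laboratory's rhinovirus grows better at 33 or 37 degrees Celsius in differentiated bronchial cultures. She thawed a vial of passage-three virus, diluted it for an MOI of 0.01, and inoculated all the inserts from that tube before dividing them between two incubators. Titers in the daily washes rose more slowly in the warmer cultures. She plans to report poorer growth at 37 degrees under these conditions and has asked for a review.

Separately prepared stocks can carry unequal loads of defective interfering particles, so comparing a passaged isolate with a rescued virus calls for several doses reaching down to 0.001. Here, however, every insert was inoculated from one tube. Both groups received the same mixture of particles, and a difference between stocks cannot explain the gap. Her single dose suits her question. She should compare log titers over time, allowing for repeated washes of each insert, and report the temperature effect with its confidence interval and the MOI used.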